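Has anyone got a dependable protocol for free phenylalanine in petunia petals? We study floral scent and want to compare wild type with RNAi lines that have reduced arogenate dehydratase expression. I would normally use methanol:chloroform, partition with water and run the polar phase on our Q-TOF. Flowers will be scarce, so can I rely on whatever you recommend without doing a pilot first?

You can rely on the chemistry, but petals and your instrument need a small check.

Your knockdowns may accumulate arogenate. About half of it turns into phenylalanine during unbuffered preparation, which could conceal a real decrease. Cold handling, partitioning with 1% 2-amino-2-methyl-1-propanol at pH 10, and redissolving the freeze-dried upper phase in 80% methanol with 1 mM NaOH are known to cut conversion to 1–5% in leaf extracts. You can also rely on identifying phenylalanine by its standard's retention time, provided arogenate is resolved from it.

Two things aren't established. One is the size of the bias in petunia, although it reaches sixfold in arogenate-rich Arabidopsis leaves. The other is how a Q-TOF sees arogenate, which on an Orbitrap gives a second, later peak with phenylalanine's mass and fragments. Inject both standards to find out.

The tissue check costs no extra flowers. Divide your first wild-type and strongest-knockdown extracts, preparing one half as above and the other with water and no NaOH. If phenylalanine matches, either preparation will do. If water gives more, with tyrosine and tryptophan unchanged, use the alkaline one throughout.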